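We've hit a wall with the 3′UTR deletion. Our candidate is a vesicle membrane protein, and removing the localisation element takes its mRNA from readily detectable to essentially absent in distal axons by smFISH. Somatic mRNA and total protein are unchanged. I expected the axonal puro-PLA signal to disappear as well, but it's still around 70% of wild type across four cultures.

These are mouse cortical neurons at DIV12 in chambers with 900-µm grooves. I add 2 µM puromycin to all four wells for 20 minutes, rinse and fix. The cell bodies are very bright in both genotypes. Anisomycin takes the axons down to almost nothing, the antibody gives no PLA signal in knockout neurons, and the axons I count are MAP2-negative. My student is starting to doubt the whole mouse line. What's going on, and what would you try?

My best bet is that you're detecting protein made in the soma, and the mouse is fine. Puromycin in all four wells labels the cell bodies, and fast vesicular transport at 1 to 2 µm/s covers 900 µm in 8 to 15 minutes. Some labelled product could therefore arrive within your pulse, and cell bodies make so much that a small exported fraction could matter. Anisomycin and the knockout would abolish that signal too, so neither establishes where it was made.

Repeat in both genotypes with 2 µM puromycin for five minutes in the axonal compartment only, then fix immediately. Keep the somatic side 50 µl or so fuller to oppose leakage, and check that the cell bodies stay dark. In sister chambers, give soma-only pulses with the volume difference reversed: five minutes to match, and 20 to test your original protocol. If I'm right, the local pulse should separate the genotypes, while the longer somatic pulse should give axonal puncta above the anisomycin background in both. That shows crossover, though not its route, since puromycin itself might also spread.

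If the mutant signal survives, cut off the cell bodies just before labelling. Persistence then suggests that mature protein is sitting near unrelated puromycylated peptides, which would also pass your controls. A few hours of somatic-only anisomycin won't reliably clear that pool, so use an independent readout, such as a photoconvertible reporter carrying each UTR. Translation of a little residual mRNA is less likely given your smFISH.

Short pulses give fewer dots, so image more axons, and choose an N-terminal antibody if available, because puromycin truncates the chains.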